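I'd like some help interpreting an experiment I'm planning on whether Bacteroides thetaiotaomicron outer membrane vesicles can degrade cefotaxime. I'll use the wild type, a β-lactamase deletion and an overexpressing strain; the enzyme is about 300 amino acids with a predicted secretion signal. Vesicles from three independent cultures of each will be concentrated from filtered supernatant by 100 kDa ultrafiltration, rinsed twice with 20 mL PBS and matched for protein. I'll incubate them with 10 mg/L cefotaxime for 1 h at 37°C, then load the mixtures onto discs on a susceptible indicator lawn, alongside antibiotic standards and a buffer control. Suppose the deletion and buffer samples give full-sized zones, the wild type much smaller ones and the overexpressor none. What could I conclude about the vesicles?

You could conclude that the vesicles carry active β-lactamase that degrades cefotaxime, and that this enzyme accounts for the inactivation detectable in your assay.

Smaller zones mean that less active antibiotic remains. The deletion vesicles behave like buffer at matched protein, so nonspecific binding or trapping of the drug does not explain the loss. The stronger effect with the overexpressor fits a greater enzyme load. Your standards will let you estimate the cefotaxime remaining with wild-type vesicles, while an absent zone means that it has fallen below the assay's detection limit.

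Could the activity come from enzyme that escapes the vesicles during the hour at 37°C? Some might, but a protein of roughly 33 kDa that was already free in the supernatant should largely have passed through the 100 kDa membrane during concentration and two 20 mL rinses. Any enzyme released afterwards was therefore delivered by the vesicles. Whether it acts inside them, on their surface or after release, they have still carried cefotaxime-degrading activity away from the cells.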